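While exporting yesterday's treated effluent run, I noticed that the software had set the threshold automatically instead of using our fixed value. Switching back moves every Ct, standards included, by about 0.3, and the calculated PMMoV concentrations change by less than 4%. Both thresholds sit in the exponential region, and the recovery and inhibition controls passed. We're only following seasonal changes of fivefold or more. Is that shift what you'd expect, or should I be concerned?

Yes, that's what you'd expect, and there's no reason for concern. Moving the threshold within the exponential region shifts standards and samples almost equally, so the change cancels when the standard curve is refitted. The remaining difference of under 4% reflects small variations in curve shape. It is within ordinary replicate scatter and negligible against a fivefold change, which is about 2.3 cycles.

With your recovery and inhibition controls passing, there's no need to rerun anything. Export the run using your usual fixed threshold so it matches the rest of the series, and note the setting in the run record. Saving that value in the run template, with automatic thresholding turned off, should stop it happening again.

If earlier runs also went out on automatic, their concentrations should be fine too, provided each used its own standards and a threshold in the exponential region. Consistency matters more if you compare raw Cts or apply a stored curve, because an uncorrected 0.3 cycle shift is worth roughly 20% in concentration.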